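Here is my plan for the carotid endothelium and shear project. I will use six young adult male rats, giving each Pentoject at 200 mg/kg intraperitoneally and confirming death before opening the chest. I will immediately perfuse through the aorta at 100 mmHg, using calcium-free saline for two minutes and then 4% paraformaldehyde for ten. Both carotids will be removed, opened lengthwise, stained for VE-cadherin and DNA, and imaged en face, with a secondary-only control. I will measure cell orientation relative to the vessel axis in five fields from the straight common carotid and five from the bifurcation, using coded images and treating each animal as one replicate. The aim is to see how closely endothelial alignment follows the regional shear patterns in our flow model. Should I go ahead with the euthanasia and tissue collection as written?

What you need to preserve is the direction in which the cells were pointing during life. Endothelial cells take hours to realign when flow changes, whereas only minutes will pass between circulatory arrest and fixation. Confirming death first could matter for a fast signal such as phosphorylation, but it leaves too little time for your cells to turn. Prompt flushing also limits clotting.

Pentoject is a concentrated, alkaline pentobarbital solution, and such preparations can damage tissue they touch directly. I would worry about that if you were injecting into the heart or studying abdominal vessels. By your route, the drug reaches the carotids only after absorption, dilution and buffering in blood, so stripping of their lining is unlikely. Your dose is an ordinary one for euthanizing a rat. It may relax the vessel wall, but perfusing at 100 mmHg holds the arteries near their working diameter, and fixing them in place preserves their length before you cut them open.

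The calcium-free flush deserves a thought because VE-cadherin needs calcium to hold neighboring cells together, and you depend on it for their outlines. Prolonged depletion, especially with a chelator, opens junctions and lets cells round up. You have two minutes without a chelator, followed at once by fixative. At worst I would expect slightly less crisp borders, with the long axis of each cell unchanged. Your images would reveal any serious retraction, and the stained nuclei give you a second indication of direction.

The bifurcation will flatten less neatly than the straight segment, which may add some scatter to the angles there. Since the tissue is already fixed, though, that should mostly show up as visible folds, and a different euthanasia or flush would not improve it. Both regions also share each animal's drug exposure and perfusion.

I see nothing here that is likely to create or erase a regional difference in alignment, and I am quite confident of that. Go ahead with the euthanasia and collection as written.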